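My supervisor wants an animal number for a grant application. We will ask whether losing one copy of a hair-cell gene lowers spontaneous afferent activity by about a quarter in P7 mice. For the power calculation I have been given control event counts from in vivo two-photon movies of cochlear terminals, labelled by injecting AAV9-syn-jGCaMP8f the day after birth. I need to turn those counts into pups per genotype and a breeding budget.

A terminal's transients are counted only when it is bright enough for them to rise above noise. My pilot mean and variance may therefore reflect indicator expression as much as physiology. With this injection I should expect counts roughly an order of magnitude below transgenic ones. Weak expression is the favoured explanation, though it has not been demonstrated on its own.

Identically injected groups could tell us whether activity disappears altogether. A drop of a quarter could easily be swamped by differences in labelling, and extra pups would not bring back the hidden events.

So I will budget for crossing the mutant to Snap25-GCaMP6s and ask for a small transgenic control pilot, with at least five minutes per field. I will pool each hair cell's terminals, merge peaks within one second and divide by time, expecting one or two events a minute. Then I will average within each pup and base the power calculation on variation between pups. Today I can plot the viral rates against resting fluorescence and noise to look for missed events. The animal number stays provisional.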